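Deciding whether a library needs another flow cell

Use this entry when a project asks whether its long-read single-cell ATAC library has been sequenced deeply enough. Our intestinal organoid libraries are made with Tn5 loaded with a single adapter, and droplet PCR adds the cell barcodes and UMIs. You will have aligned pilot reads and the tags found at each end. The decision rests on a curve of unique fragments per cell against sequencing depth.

The single adapter makes each strand's ends complementary, which probably lets it loop back and copy its own tag.

1. Compare each read's UMIs in the same orientation, tolerating sequencing errors. Expect roughly 80% of dual-barcode reads to match, but measure this, since conditions vary.
2. Retain matches alongside unmatched and single-barcode reads. They are ordinary products, and removing them sacrifices about half the data, distorting the curve.
3. Build UMI consensuses from matching ends only, because only those are copies.
4. Count fragments by cell barcode and insertion coordinates, because repeated priming can give one fragment several UMIs.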